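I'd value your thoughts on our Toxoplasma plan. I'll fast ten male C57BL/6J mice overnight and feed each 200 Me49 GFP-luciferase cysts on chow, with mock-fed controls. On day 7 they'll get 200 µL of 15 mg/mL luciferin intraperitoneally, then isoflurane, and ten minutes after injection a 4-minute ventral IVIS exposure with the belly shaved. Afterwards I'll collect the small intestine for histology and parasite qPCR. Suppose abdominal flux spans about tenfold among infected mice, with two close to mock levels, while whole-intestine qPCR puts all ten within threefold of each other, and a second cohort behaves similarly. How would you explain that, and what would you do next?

The two assays measure different things: qPCR counts parasite genomes throughout the intestine, while the camera counts only photons that escape the abdomen. With burden spanning up to threefold, you need another factor of three or more to get a tenfold spread in flux.

Depth can readily supply that. As a rough estimate, the red part of firefly emission falls tenfold over 5 to 10 mm of tissue, and the green part much faster. Intestinal loops lie anywhere from about 1 to 10 mm below the skin, and they move. Infection at day 7 is patchy and weighted towards the distal small intestine, so a few bright segments can lie against the abdominal wall in one mouse and beneath the full caecum in another. Shaving removes fur but not that barrier, or any pigmented skin patches. A second cohort would reproduce the scatter.

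Substrate delivery is the main competitor. Your 3 mg dose is about 120 to 150 mg/kg, and imaging at 10 to 14 minutes is near the usual broad peak, so exhaustion is unlikely and modest timing differences should contribute less than roughly twofold. An injection into gut or fat could produce a nearly dark mouse, though two in each cohort would be a fairly high miss rate. Parasites in mesenteric nodes, fat and spleen could also add light that intestinal qPCR misses, but that explains bright mice better than dark ones.

Most likely all ten mice have broadly similar intestinal infections, and tissue attenuation makes whole-body flux a poor measure of them. I would not exclude the dim mice or call them uninfected. Next, image them live and reinject any dim animals to test delivery. Then promptly remove the intestine, lay it flat in luciferin, and image it with the nodes and spleen alongside, before taking matched segments for qPCR and histology. If depth is responsible, dim mice will stay dim after reinjection but have bright intestines, with a spread closer to threefold. Use qPCR and ex vivo imaging as your burden measures.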